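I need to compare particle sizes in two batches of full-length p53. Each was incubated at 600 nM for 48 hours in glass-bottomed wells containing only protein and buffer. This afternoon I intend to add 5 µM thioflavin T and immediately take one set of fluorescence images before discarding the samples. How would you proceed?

Stain both batches identically with your planned 5 µM and image them straight away. Thioflavin T becomes a concern when it is present during assembly. In that setting, 10 µM can suppress dilute p53 aggregation, so live experiments use the least dye that reveals particles, starting around 1 µM. Your aggregates grew in protein and buffer alone, so the dye cannot have affected their formation. Keep the staining time, illumination and detection threshold the same, sample several fields per well, and compare the distributions of particle area as usual.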